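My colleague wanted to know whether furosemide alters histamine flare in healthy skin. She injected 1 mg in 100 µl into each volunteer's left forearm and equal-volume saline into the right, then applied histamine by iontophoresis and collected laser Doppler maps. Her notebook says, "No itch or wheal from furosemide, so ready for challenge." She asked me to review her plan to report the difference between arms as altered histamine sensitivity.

These maps combine histamine's flare with the injection's, which can develop without itch or wheal. Expect roughly 3 cm² from saline and twice that from this furosemide dose, enough to mimic increased sensitivity.

She should repeat both injections without histamine, scanning beforehand, every minute for ten minutes, and at her challenge delay. Within each volunteer, she should subtract that drug-minus-saline area from the corresponding difference with histamine, remembering that overlapping flares may not simply add. Reports from other groups are mixed, so her own scans must confirm the background.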